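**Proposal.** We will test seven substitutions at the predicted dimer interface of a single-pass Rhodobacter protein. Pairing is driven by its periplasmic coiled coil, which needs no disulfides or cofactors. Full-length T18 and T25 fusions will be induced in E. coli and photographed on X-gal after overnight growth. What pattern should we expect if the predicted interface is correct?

**Review.** This relies on one amplified endpoint, and such endpoints often survive substantial damage. Mice can perform normally with a receptor missing from many neurons in the relevant brain region, possibly because the rest suffice.

Residual pairing might likewise suffice for full colour, so all seven could stay blue and a correct model be rejected. Full-length E. coli MreC hides defects, perhaps through membrane crowding or bridging partners. I only suspect it here.

To find out, add anchorless fusions and make them the primary test. Express the whole periplasmic region in the cytoplasm, with N-terminal tags, no signal peptide and each substitution in both partners. Provided wild type is strongly positive, disruptive substitutions should then turn pale. Immunoblot those before attributing the loss to weaker binding.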